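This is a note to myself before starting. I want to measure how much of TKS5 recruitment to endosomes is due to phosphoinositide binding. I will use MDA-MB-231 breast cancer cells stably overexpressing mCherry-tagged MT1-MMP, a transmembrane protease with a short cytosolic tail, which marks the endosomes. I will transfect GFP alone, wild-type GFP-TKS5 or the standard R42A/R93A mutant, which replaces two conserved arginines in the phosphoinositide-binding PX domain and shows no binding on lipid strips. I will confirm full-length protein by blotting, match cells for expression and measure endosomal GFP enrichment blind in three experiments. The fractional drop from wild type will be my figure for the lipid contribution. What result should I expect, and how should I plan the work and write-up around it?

The mutant will probably lose much of its endosomal enrichment, so let's think about what that drop would mean. Calling it the lipid contribution requires the two arginines to do nothing else that matters for recruitment. The strips show that lipid binding is gone, but they cannot show what has been spared.

Could the substitutions simply destabilize the protein? Your blot and expression matching deal with degradation and abundance, although a locally misfolded PX domain would pass both. Could the same surface also bind a protein? From general knowledge, PX domains can have protein partners, and TKS5 associates with membrane proteases. And here the endosomes are loaded with an overexpressed protease whose tail faces the cytosol. If that tail contacts the PX domain around those arginines, your marker is itself a docking site, and the mutant removes both attachments at once.

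The tail's shortness doesn't dismiss this, since a binding motif needs only a few residues. Nor do GFP alone and blind scoring help, because either mechanism gives a real, reproducible drop. I think lipid binding probably contributes, and tail binding is only a risk, but overexpression would favour even a weak contact. You could then report nearly complete lipid dependence for recruitment that largely survives without the lipid.

To separate these accounts, I would leave TKS5 intact and remove the lipid. Its known preferences are PI3P and PI(3,4)P2, so use brief PI3K inhibition covering VPS34, with probes confirming which lipids actually leave the endosomes. I would also compare wild type and mutant in cells expressing tailless MT1-MMP. Because the tail affects trafficking, score that comparison and its full-length counterpart on independently marked endosomes.

If depletion reproduces the mutant's drop and the tail makes no difference, your interpretation is well supported. If recruitment survives depletion but needs the tail, the mutant has overstated the lipid's role. Run the experiment with those comparisons, subtract the GFP baseline, and write up the number as the fraction of recruitment dependent on R42 and R93, attributing it to lipid only as far as depletion agrees.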